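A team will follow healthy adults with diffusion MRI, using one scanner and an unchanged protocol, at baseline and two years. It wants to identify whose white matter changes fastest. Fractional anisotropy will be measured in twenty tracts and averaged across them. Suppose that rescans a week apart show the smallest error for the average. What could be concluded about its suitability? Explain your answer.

Differences in acquisition often confound diffusion measures, but scanner and protocol are constant here.

The important feature is that a combined score, intended to separate individuals, is being judged by its error alone. Combining imperfectly correlated quantities damps their genuine variation as well as their noise, and reliability improves only if noise falls proportionally further.

The rescans measure the noise, but give no information on how people's true rates of change differ in each tract or overall. Declaring the average best could therefore exaggerate its advantage and lead the team to discard equally useful tracts. Only its repeatability would be established.

For cortical thickness in healthy adults, both variances fall similarly, and the global mean ranks near or slightly above the median region. The same outcome in diffusion imaging is a suspicion that needs testing. The team should estimate slope variance, S, for every tract and the average, from people with at least four scans across more than four years. It should estimate error variance, E, as half the variance of separate-day percentage differences, and compare S/(S + E/2). As thickness rankings are unstable between datasets, it should repeat this with several source cohorts before naming a preferred measure.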